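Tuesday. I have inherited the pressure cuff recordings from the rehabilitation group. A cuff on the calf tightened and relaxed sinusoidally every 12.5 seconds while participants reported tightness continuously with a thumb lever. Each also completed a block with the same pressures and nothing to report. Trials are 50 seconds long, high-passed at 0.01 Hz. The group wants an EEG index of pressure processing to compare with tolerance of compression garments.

My habit would be to add 0.08, 0.16 and 0.24 Hz. But at this pace, reporting tightness can itself generate the upper two while leaving the first almost untouched. I could end up ranking people by lever work. My index will therefore be 0.08 Hz alone.

The passive block is my safeguard. I'll compare blocks at each frequency, and any harmonic I add must persist in, and be estimated from, the passive data. I'll compare the fundamental too, because the sparse evidence concerns heat and sound.

First I need to look for short deflections at each squeeze, since their repetition could masquerade as a slow wave. In both blocks I'll analyze raw − s1 + s2. Here s1 is the raw trial's 0.5-second moving mean, and s2 is s1 after a 2-second median and then a Gaussian, 1 second wide at half maximum.

At a preselected central cluster, I'll take trial-averaged log power at 0.08 Hz minus its mean at 0.06 and 0.10 Hz. Garment tolerance comes in only if scores are reliably positive and phases align across trials beyond chance.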